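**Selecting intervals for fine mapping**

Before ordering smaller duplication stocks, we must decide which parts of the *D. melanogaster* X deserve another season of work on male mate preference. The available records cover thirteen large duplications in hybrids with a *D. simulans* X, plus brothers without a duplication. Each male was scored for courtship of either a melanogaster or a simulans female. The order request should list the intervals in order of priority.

A ranking drawn straight from these records could discard a real preference interval and promote one that only dampens courtship. Collect the deciding data first.

1. Add F1 hybrid females as a target. They bear the melanogaster pheromone but provoke weaker rejection, exposing shifts too small to make a male court pure melanogaster.
2. Confirm that simulans-X hybrids sometimes court them but favor simulans females, and that melanogaster-X hybrids favor the F1 females. This ties the assay to the species difference.
3. Test about 80 males per line with F1 females and 80 with simulans females, since smaller samples can miss even a sizable reversal.
4. Rank lines by F1 courtship fraction minus simulans courtship fraction, testing each with Fisher's exact test and Holm correction. Judge them against one another, because duplication-free brothers court far more to begin with.
5. Before ordering, check positive hits with pheromone-perfumed and solvent-treated simulans females. The approach is lightly tested, and effects may vanish in smaller segments.
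6. Label negative intervals unresolved, because duplications cannot expose recessive donor alleles.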